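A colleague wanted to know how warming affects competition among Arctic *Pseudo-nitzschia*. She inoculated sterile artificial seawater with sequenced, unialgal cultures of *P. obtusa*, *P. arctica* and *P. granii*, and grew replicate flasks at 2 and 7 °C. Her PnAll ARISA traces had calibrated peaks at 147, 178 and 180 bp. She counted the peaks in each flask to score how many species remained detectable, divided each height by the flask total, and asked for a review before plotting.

Her calculation is appropriate, and she can go ahead with the plots.

Counting every PnAll peak causes trouble in natural polar communities. There, the primers also amplify *Fragilariopsis oceanica* at 190 bp, and unidentified peaks may come from other cold-water genera. Those products inflate richness and dilute the true *Pseudo-nitzschia* proportions unless they are set aside.

These flasks, however, began as sterile medium and received only three identified cultures. No other diatom was there to amplify, and each peak matches a species she added. The total signal is therefore already the *Pseudo-nitzschia* signal, and the number of peaks equals the number of species detected. Nothing needs excluding, and further sequencing is unnecessary.

She should keep each share as peak height divided by summed height, and compare temperatures with the flask as the unit of replication. As usual, the axis should read "share of amplified ITS1 signal," because copies per cell can differ among species.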